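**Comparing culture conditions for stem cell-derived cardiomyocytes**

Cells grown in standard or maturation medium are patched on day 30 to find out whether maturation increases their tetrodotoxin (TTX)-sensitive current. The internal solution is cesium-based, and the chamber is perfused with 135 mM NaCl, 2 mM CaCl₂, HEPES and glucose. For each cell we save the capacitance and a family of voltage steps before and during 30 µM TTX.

A TTX difference trace sums every ion movement through the blocked channels. Without external Na⁺, Cs⁺ leaving the cell can outweigh the slight Ca²⁺ entry. This perfusate supplies 135 mM Na⁺, whose influx dwarfs both, so the routine procedure applies.

1. Use the cesium solution as written, since it blocks potassium channels without appreciably offsetting the peak.
2. Accept only well-clamped cells, since large sodium currents can escape voltage control.
3. Calculate (control − TTX)/capacitance to remove background and adjust for size, and compare media as sodium current density.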